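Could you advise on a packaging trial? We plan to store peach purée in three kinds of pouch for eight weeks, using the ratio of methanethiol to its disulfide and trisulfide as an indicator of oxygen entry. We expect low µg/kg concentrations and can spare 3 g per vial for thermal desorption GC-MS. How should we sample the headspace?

You are measuring a chemical change that the measurement could also cause. When a molecule is that delicate, its surroundings during analysis can decide which form you find. Enzymologists meet this when supplementary iron leaves them with a rearranged version of an enzyme's peroxide product, probably because the metal cleaves it.

Your delicate molecule is methanethiol, and your metal could be a probe's steel core. Oxidation there hasn't been proved, but it would lower your ratio and make a sound pouch look leaky.

Don't buy on coating specifications, since even carbon-containing steel-cored probes can leave methanethiol undetected and may add polysulfide signal. I would suspend a thin extraction film and one glass-jacketed PDMS stir bar in each sealed 20 mL vial. Extract without stirring for 150 minutes at 40 °C, then desorb the two together. Other groups' experience is mixed, so before filling any pouches, add only methanethiol to your purée at 10 µg/kg. It should give a clear peak and leave both polysulfides unchanged.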